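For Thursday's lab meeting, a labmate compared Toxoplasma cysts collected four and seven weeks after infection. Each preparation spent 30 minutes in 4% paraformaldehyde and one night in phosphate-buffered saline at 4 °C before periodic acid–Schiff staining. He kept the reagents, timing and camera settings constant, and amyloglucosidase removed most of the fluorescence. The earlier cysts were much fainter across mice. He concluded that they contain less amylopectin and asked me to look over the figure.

His interpretation holds. Faintness can mislead when cysts have been fixed and stored in −20 °C methanol, which reduces fluorescence and makes reserves seem smaller. His cysts all went through paraformaldehyde and the same brief stay in cold buffer, so that explanation does not apply and nothing needs repeating.

He should finish as planned by calculating each cyst's fraction of pixels in the fixed intensity bins, averaging by mouse and comparing the two ages. The digestion control supports specificity, and he can report relatively less amylopectin at four weeks.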